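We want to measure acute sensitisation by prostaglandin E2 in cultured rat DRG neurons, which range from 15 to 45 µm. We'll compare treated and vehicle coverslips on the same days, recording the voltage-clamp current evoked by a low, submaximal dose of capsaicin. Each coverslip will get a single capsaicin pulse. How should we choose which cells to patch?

Best answer: Desensitisation is the usual worry with capsaicin, but one pulse per coverslip leaves no earlier response to carry over.

The other question is whether the obvious cells have room to change. A response gets squeezed when its baseline lies close to its endpoint. That happens when you measure the virtual sodium conductance needed for repetitive spiking: small neurons are already near their tipping point, so mediators shift medium–large ones much further.

Your readout, though, is a submaximal current, which can grow however close the cell is to firing repetitively. Prostaglandin E2 is well known to enhance it in small nociceptors, where the capsaicin receptor is concentrated.

So make the conventional choice and patch healthy small neurons, below about 30 µm. Apply the same inclusion criteria to both groups, divide peak current by capacitance, and compare treated cells with their same-day controls.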